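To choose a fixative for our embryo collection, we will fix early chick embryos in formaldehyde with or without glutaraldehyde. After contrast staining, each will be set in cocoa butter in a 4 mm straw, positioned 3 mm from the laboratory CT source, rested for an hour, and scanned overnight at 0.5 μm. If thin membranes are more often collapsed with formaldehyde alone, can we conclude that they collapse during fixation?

Between the treatment and the final image lies a prolonged exposure that could itself cause the damage being scored. An instrument that keeps warming a delicate sample can deform it during readout, and a rest beforehand does nothing about heat delivered later.

Here, radiant heat probably adds to membrane collapse. If the less heavily cross-linked tissue yields more readily, it could leave fixation intact and fail only in the scanner. You would blame the wrong stage, and perhaps reject an adequate fixative. Reflective shielding appears to reduce such damage, although by how much is uncertain. Please amend the protocol as follows.

1. Wrap every straw in a few snug layers of reflective Mylar over the embryo, secured outside the field of view, and verify clearance through 360 degrees.
2. After the rest, compare projections taken several minutes apart at the same angle. If movement persists, add layers or distance, and use the final arrangement for both groups.
3. Keep the cocoa butter and start with intensity-based segmentation, since its crystallinity does not produce a grainy background at this resolution.
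4. Before attributing collapse in the wrapped scans to fixation, confirm that it is already present in confocal images taken before contrast staining.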